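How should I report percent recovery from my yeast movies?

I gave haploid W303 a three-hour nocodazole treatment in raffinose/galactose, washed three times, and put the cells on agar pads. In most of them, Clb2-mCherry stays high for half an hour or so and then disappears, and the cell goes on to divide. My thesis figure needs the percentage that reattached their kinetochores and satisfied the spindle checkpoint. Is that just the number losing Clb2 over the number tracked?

No, that ratio could be two to three times too high. It counts APC/C activation, which often happens during the slow reattachment period while Mad2 is still at kinetochores. Such slippage can be the majority outcome even with the drug gone, and neither your half-hour wait nor division rules it out.

Caption the existing figure "onset of Clb2 degradation (APC/C activation)", adding that attachment is unknown and slippage may predominate.

For the percentage you want, film a Mad2-GFP Clb2-mCherry strain from G1, with about eleven Mad2 slices separated by 0.3 µm. Average background-corrected Clb2 across mother and bud, smooth it, and find where the lasting decline begins. Give arrested cells and partial degraders (less than half lost in 90 minutes) their own categories.

Run a Laplacian-of-Gaussian filter on deconvolved Mad2 maximum projections and record each cell's peak. Count a complete degrader as satisfied only if its peak at onset is under 1.1 times the largest G1 peak. Divide that count by all tracked cells, test neighbouring cutoffs, and mention that Mad2 reports attachment indirectly.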